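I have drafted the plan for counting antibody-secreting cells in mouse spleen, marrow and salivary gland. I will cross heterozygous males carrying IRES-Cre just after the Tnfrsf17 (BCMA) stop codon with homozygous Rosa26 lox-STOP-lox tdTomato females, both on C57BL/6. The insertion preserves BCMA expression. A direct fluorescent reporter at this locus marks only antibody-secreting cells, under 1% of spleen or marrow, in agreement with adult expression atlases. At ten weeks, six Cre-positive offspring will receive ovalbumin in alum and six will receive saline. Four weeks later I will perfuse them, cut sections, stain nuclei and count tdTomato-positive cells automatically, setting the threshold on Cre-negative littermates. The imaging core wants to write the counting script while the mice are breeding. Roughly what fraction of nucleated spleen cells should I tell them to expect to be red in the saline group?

Your figure of under 1% comes from a reporter that shows which cells express BCMA now. Your cross will show which cells have ever made enough Cre to remove the stop cassette, together with all their descendants. The two fractions will be similar only if the locus stays quiet in the ancestors of every other spleen cell.

Some differences between the systems matter little. The insertion preserves BCMA, so plasma cell survival should be normal. Saline mice make antibody-secreting cells against everyday antigens, but mature plasma cells scarcely divide, so fourteen weeks of permanent labelling should add few that the direct reporter would miss.

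But what does the locus do before adulthood? Neither the adult atlases nor the reporter's pattern in spleen and marrow tells you. A brief, weak pulse in the early embryo or in blood-forming precursors would leave no trace in either, yet could mark a lineage for life. If it recombined a fifth of the founding blood stem cells, roughly a fifth of the spleen would be red. An earlier pulse could label nearly everything, including salivary epithelium. I don't know that this happens, but nothing you have excludes it.

Your Cre-negative littermates would set a threshold for autofluorescence, and these cells would pass it because they contain real tdTomato. With only a nuclear stain alongside, the script would call them all antibody-secreting, and any response to ovalbumin could vanish into differences in developmental labelling between mice. A script built for isolated bright cells might also fail on sheets of them.

So I can't give you a dependable fraction, and I would tell the core that it could be anywhere from under 1% to most of the spleen. Keep breeding, but have them hold the script until you have sectioned all three tissues from two or three unimmunized Cre-positive weanlings, co-staining for plasma cells with intracellular immunoglobulin. If red cells are rare and immunoglobulin-bright, tell them under 1% and proceed. If labelling is widespread, count with the direct reporter instead.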